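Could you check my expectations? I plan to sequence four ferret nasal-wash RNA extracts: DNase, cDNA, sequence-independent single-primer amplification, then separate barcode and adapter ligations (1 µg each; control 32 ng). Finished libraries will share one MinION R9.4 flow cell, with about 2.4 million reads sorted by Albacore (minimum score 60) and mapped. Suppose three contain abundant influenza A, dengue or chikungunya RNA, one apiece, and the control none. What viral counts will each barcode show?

Expect each positive barcode to be dominated by its own virus, plausibly with tens to hundreds of thousands of reads, but also to carry a few reads of the other two. The control will probably show some viral reads too. As a rough estimate, 0.01–0.1% of viral reads could be misplaced, or 100–1,000 across the run if a million are viral.

Pooling after ligation largely prevents molecules from acquiring the wrong barcode, but errors can still arise on the flow cell and in software. Two molecules passing through a pore in quick succession can be recorded as one read, pairing one sample's barcode with another's virus. Noisy R9.4 barcode sequences also occasionally match the wrong barcode well enough to pass a score of 60. With abundant virus and 2.4 million reads, these rare events become visible.

Discard reads with internal adapters, require matching barcodes at both ends if you can afford the lost yield, and set a detection threshold above background. Your low-input control may understate that background, so also use the wrong-virus counts in the positives.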